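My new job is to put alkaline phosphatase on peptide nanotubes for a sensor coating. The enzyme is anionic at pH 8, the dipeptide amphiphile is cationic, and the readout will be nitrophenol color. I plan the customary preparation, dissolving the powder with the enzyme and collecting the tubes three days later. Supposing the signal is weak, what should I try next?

I'd be tempted to add more peptide. But this recipe makes the enzyme sit through construction, surrounded by unincorporated pieces, and small molecules can get at parts of a protein that a large wall can't. More peptide might make matters worse.

RubisCO is inhibited by free cationic dipeptide conjugates while tolerating their tubes, so much so that old, partly assembled powder can beat fresh. I can only suspect that for phosphatase, but I could be mistaking inhibition for poor capture.

I'll compare enzyme alone, enzyme with fresh monomer and enzyme with isolated tubes, matching the peptide concentrations. If only monomer hurts, I'll change the order. The peptide gets brief sonication and three days by itself at 10–20 mM and room temperature. I'll spin for an hour at about 400,000 g in the cold, discard the leftover monomer and resuspend in clean buffer. Phosphatase goes in last, for 16–20 hours at 4 °C.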